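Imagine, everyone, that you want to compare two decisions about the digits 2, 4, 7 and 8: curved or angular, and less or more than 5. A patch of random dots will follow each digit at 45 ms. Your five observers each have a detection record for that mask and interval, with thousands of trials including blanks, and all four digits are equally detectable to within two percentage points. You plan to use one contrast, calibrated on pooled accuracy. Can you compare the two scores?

Let us recall when such a comparison goes wrong. A mask can hide some items better than others. The established case is 1 and 7 against 3 and 9, under superimposed O, T and X. There, the shape decision groups the hard digits and typically outscores the magnitude decision, which divides them. Guessing on unseen trials is the likely cause, although shape may need less information too. In that situation you would fit each digit's visibility before talking about processing.

Now look at what you have here. Detection is known for every digit, precisely, in these same observers, with this same mask and interval, and it is alike for all four. Curved digits are as visible as angular ones, and low digits as visible as high ones. Seeing nothing therefore points towards neither answer in either task. Three more hours per observer for modelling would address an imbalance you don't have.

So keep the single contrast, calibrate on pooled accuracy, counterbalance the task order, and compare the two scores within observers, with confidence intervals, as you normally would.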